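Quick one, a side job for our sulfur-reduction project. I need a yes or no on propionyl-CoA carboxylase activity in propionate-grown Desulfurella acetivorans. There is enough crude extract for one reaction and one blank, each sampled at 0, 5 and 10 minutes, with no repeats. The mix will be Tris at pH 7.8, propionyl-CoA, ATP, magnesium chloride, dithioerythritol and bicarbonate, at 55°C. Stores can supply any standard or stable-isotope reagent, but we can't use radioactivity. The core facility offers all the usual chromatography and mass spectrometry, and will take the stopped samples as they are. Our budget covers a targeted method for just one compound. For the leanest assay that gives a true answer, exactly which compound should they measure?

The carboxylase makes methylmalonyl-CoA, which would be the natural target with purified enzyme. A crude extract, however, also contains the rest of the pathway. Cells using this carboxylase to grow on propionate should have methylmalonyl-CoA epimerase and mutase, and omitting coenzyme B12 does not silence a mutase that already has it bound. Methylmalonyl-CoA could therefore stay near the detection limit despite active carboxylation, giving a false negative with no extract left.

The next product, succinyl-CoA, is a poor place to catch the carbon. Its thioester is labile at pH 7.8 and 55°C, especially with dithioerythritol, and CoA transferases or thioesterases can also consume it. The assumption so far is that methylmalonyl-CoA survives long enough to be rearranged. Yet it too is a thioester, exposed to the same heat and enzymes. Hydrolysis at that stage gives methylmalonate, a stable acid that the mutase cannot act on. Carboxylation could thus proceed while little carbon reaches either succinyl-CoA or succinate.

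The stated conditions do not fix how the carbon divides. It is an empirical point, beyond deduction, that in hot extracts like this the first product can hydrolyze too fast to accumulate and appear as its free acid. The evidence is thin and qualitative, but qualitative is all that is needed here, and sampling that acid at three times will test it directly.

Carbon-13 bicarbonate distinguishes new methylmalonate from any already present, because the fixed carbon remains when CoA leaves. Time zero supplies the natural heavy-isotope background.

Measure carbon-13-labeled free methylmalonate by GC-MS, with labeled bicarbonate in both tubes and no propionyl-CoA in the blank. Check retention against standards, since succinate could be mistaken for it. Labeling that increases above the blank means yes, and a positive will be firmer than a negative.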